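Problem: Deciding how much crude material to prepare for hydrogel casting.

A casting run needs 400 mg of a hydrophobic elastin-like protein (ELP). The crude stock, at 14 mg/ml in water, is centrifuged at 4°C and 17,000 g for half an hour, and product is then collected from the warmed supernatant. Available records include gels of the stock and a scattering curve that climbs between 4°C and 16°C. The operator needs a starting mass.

Explanation: The required input depends on the length of the cold spin. This ELP is just beginning to aggregate at 4°C. Most remains recoverable, but budgeting for full recovery will leave you short, even if the stock looks clear.

Action: Try a 2-minute spin first, and calculate input = target ÷ (1 − loss). Provisionally allow a loss of one fifth for a brief spin and about a third for half an hour. That means starting with about 500 mg or a little over 600 mg, respectively, plus an allowance for later steps.

Verification: Those allowances come from a single protein. Centrifuge portions of your stock for 2, 5, 10, 20 and 30 minutes, noting their temperatures afterward. Measure ELP in both fractions by densitometry, adjust for volume and dilution, and divide pellet ELP by the total. Budget using the earliest time that removes contaminants.

Caution: Shorten the spin before trying urea. At 4 M, it can raise the transition so far that warming collects nothing for casting.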